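Layer matching is meant to identify which stage of a neural network most resembles a brain region responding to sound. The winning layer recurs in fresh listeners, yet often changes with the scoring metric, because one metric reweights the network's features and another doesn't.

Brain scans must be cleaned before coupling between regions is measured. Under ketamine, coupling mostly rises after one clean-up and mostly falls after another, possibly because they leave different artefacts behind. In both fields, adding people cannot expose a choice applied to everyone.

**Exercise**

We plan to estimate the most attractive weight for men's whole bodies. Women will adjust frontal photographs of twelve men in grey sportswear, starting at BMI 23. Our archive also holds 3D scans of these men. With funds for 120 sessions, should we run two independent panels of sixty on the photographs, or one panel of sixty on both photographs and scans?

**Solution**

The goal is a general optimum, but the first design measures it in just one way. Whatever that way contributes is common to all observations and missing from their scatter. The panels correspond to the listeners, and the picture format to the metric or clean-up. Two panels could agree closely on a preference for leanness that belongs only to photographs.

There is specific reason to suspect this. Young men's faces starting at BMI 22 are set near 21 in frontal photographs, but about 1.4 units heavier as 3D models seen front and half-profile together. Changing raters barely matters. The cause is unknown, and bodies need their own measurement.

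Take the second design. Build both transforms from the same men, use fifteen steps across ±4 units, and randomize format order. Average the within-rater differences, and test each format against 23 before pooling. If they disagree, report both optima, since neither format is known to reflect real life better.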